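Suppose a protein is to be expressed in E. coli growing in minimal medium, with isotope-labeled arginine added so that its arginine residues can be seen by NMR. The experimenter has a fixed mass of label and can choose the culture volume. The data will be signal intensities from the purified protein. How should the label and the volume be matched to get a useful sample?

At a fixed protein concentration, arginine signal is proportional to the labeled fraction, f. A mass m of label in a volume V gives a dose c = m/V. If protein yield is proportional to volume, the total labeled arginine recovered in protein scales as V × f, or m × f/c.

Were f proportional to c, dilution would leave that total unchanged. But for ubiquitin in BL21(DE3) in M9, f stays low up to about 40 mg/L, then rises steeply, and is high, though incomplete, at 80–120 mg/L. A thin dose therefore spends the label on a weak sample.

So fix c first, at 80–120 mg/L of free arginine, and solve V = m/c. When m is small, a smaller culture is the first thing to try, although it yields less protein.

Results vary between labs, and the curve is not established for other proteins. Test 0, 40, 80 and 120 mg/L in small cultures, obtain f by peptide mass spectrometry, and scale up at the lowest dose that labels well enough.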